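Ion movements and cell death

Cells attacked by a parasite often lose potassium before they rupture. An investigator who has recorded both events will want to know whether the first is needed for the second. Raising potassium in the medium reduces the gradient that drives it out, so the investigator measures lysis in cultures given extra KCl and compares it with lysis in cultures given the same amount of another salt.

This comparison assumes that the other salt does little. Yet 50 mM NaCl or choline chloride can prevent most amoebic killing, for reasons that remain unsettled. When every treatment protects strongly, selectivity shows mainly in how little of each is required.

Each salt is therefore tested at twofold intervals between about 1.5 and 50 mM added cation. Potassium sulfate, which carries two potassium ions, serves as a second source. Early lysis is corrected for release in salt alone, toxic doses are omitted, and killing without supplement is defined as 100%. The data are described by

killing = B + (100 − B)/(1 + (c/IC50)^h),

with added cation c, lower plateau B, slope h and midpoint IC50. Dividing each control's IC50 by that of KCl measures selectivity. The ratios should exceed one after allowing for uncertainty, and the two potassium sources should agree.

The evidence for protective controls is narrow, and other death triggers may behave differently, so each system needs its own curves. Locating the effect in the host requires a further test, such as treating host cells with channel blockers and washing before challenge.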